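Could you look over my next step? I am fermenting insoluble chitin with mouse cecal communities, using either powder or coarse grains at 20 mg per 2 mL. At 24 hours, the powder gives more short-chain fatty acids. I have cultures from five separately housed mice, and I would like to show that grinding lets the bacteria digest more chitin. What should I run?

First find out what particles do when they cannot be eaten. Inert solids can nudge acid production upward, smaller ones further, even in day-long cultures with 5% glucose, so your powder's advantage need not all be digestion. Give each mouse's community washed beads matching your two grades, at several loads from 0 to 500 mg. Put the same glucose concentration in all these tubes, starting with 5%, since unfed cultures would mask the effect. Compare sizes and loads within each mouse. Results elsewhere are inconsistent, so let this check guide your claim.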